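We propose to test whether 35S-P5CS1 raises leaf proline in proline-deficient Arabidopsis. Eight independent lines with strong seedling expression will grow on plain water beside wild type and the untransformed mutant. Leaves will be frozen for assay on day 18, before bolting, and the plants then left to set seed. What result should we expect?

Review. An odd insertion site could mislead you, but eight independent lines guard against that. I also considered whether an activity confirmed early will last until it is needed, since a lapse would make a working construct look useless. With 35S-driven P5CS, expression and proline can drop around flowering, apparently through silencing. Pollen experiments may therefore need 100 mM NaCl twice weekly from flowering onset to restore floral proline.

To distort a result, however, the drop must precede sampling. Your plants may well lose expression on their way to seed, but the leaves will already be in the freezer. Expect more leaf proline than in the mutant, by an amount that varies among lines. Keep to plain water and harvest on day 18 as proposed.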